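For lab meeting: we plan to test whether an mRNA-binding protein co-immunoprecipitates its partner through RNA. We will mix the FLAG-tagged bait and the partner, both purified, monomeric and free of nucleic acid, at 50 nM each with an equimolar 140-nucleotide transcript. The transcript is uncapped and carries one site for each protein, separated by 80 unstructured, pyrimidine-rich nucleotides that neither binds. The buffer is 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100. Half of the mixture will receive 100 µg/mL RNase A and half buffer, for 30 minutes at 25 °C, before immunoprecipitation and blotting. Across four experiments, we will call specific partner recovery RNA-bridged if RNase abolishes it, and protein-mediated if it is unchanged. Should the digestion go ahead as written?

Suppose we get unchanged partner recovery. Could an RNA bridge have survived the digestion? That would need a linker that is protected, base-paired or poor in the residues RNase A cuts after. Ours has 80 unstructured, pyrimidine-rich nucleotides that neither protein binds, and a single cut separates the two sites. The proteins may shelter their own footprints, but those fragments would no longer connect them, and there is no cap or contaminating nucleic acid to supply another attachment.

Could the enzyme be too weak under these conditions? We have 0.1 g/L divided by about 13,700 g/mol, or 7.3 µM RNase A, against 50 nM transcript. It works well on single-stranded RNA at this pH, salt concentration and temperature, tolerates Triton, and faces no inhibitor in our purified mixture. Thirty minutes should be ample.

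Now suppose recovery disappears. We might worry that losing RNA made a protein insoluble, but both are already monomeric without it. The buffer half controls for decay during incubation, and any loss of bait capture would show on the ordinary bait blot. Nor is there a third protein whose release could take the partner with it.

Could we miss a real protein contact? One too weak to hold at 50 nM and through the washes might form only while RNA tethers the pair. The recovery would still depend on the RNA bridge, though, and that is what we are asking. Likewise, partner sticking to the beads could look RNase-resistant, but that would not count as the specific recovery we are scoring.

So yes, we should run the digestion as written. With separate sites on one transcript, we expect RNase to abolish recovery, although an independent interaction remains possible. We can be highly confident that this treatment will cut the bridge and distinguish the two outcomes.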